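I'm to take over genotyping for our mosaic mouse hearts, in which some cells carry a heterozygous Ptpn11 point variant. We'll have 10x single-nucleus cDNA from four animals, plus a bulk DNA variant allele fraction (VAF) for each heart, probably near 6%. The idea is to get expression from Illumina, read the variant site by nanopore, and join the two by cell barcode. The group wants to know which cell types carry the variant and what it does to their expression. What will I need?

Above all, I need to know how many mutant nuclei to expect. With MTOR variants in human dysplastic cortex, barcode matching plus a consensus can call severalfold more mutants than bulk DNA predicts. It isn't established whether Ptpn11 in heart behaves that way, so I'll build in a check.

I'll amplify barcode, UMI and variant site together from unfragmented cDNA, and sequence the same pool on Illumina at about 50,000 read pairs per nucleus. Then I'll make two read sets. The permissive one needs only a barcode match. The strict one also needs each UMI to appear among the Illumina reads for Ptpn11. Each gets its own run through a genotyper such as scMosaicHunter. I should budget for permissive calls on about a fifth of nuclei, possibly fewer if expression is weak.

For each heart and each set, the expected mutant share of genotyped nuclei is about 2 × VAF × mean(1 − 0.5^n), where n is a nucleus's UMI count at the site and both alleles are equally expressed. At 6% VAF with one UMI apiece, that gives 6%. Sampling and capture move this around, so 8% wouldn't bother me, but 25% would.

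If both sets fit, I carry on. If only the permissive set is high, I confirm expression effects with strict calls. If the strict set is high, I remeasure VAF and run heart verified to lack the variant. Any large excess, or mutant calls in that control, means raising the read and UMI support thresholds. If calls run low, I treat reference-only nuclei as uncertain.

After that, I'll name carrier types from strict calls, leaving thinly genotyped types unresolved, and use permissive calls to compare expression only within the carrier types. My first job is to reserve unfragmented cDNA from all four hearts.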